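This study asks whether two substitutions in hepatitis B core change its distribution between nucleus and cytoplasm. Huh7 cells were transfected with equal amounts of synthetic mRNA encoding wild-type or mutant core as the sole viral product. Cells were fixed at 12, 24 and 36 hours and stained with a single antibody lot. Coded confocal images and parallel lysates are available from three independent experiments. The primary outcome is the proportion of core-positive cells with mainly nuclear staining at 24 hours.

The analysis will compare each mutant directly with wild type. Nuclear accumulation can be understated when polymerase is supplied to compensate for changes in its overlapping gene, because polymerase tends to retain core in the cytoplasm. Here the mRNA yields core alone, so no polymerase titration or adjustment is needed.

A reader unaware of sample identity will assign about 500 positive cells per sample to mainly nuclear, mixed or mainly cytoplasmic categories. Within each experiment, we will subtract the wild-type nuclear proportion at 24 hours from that of each mutant. We will report all three differences, their mean and a 95% confidence interval, treating experiments as the replicates.

The other times will be secondary outcomes, each with its own wild-type reference, since normal core can be nuclear before much has accumulated. Western blots will establish whether expression is comparable, and any mismatch will be reported beside the estimate. A reproducible shift at similar expression will be attributed to the substitution and followed up by fractionation.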